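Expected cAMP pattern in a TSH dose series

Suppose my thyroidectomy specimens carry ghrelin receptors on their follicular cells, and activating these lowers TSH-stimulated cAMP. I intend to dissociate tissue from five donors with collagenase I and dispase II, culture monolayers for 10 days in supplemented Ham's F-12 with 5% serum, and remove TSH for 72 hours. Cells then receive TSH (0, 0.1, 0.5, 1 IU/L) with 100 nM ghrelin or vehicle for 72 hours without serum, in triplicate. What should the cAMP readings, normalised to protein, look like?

Your TSH range, equivalent to 0.1 to 1 mU/ml, is suitable for primary human thyrocytes, and the withdrawal period should give you a low baseline. Any receptor protein clipped during dissociation has ample time to be replaced. Ghrelin receptor expression could drift in culture, but it would have to be largely lost to erase the effect, and nothing here particularly suggests that.

The long exposure deserves some thought, since ghrelin can lose its acyl group and both receptors can desensitise. However, serum-free medium removes a major source of esterases, 100 nM is well above ghrelin's low-nanomolar potency, and human thyrocytes generally sustain a cAMP response to TSH. These processes are more likely to narrow the difference than abolish it. Including IBMX equally in both arms and assaying the medium as well as the cells would help preserve the signal.

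You should see cAMP per milligram of protein rise with TSH, perhaps flattening between 0.5 and 1 IU/L, with the ghrelin curve below vehicle at the stimulated doses. Expect little or no difference at zero TSH. Absolute levels will vary considerably between donors, so compare ghrelin with vehicle within each donor. Your premise predicts the direction of the difference, but not its size.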